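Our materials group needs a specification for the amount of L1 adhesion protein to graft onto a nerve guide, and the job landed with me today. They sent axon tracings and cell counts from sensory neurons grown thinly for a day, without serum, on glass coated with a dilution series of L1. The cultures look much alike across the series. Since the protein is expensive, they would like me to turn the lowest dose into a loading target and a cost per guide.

I must first get a dose response on a surface where only L1 offers a foothold. Cells seem to condition glass with their own proteins, even in a thin, serum-free overnight culture. The cheapest coating might look adequate simply because axons would have grown without it, and I would then underload the guide.

I will order hexagonal gold nanodot arrays at spacings from 30 to 140 nm and block the exposed glass with polyethylene glycol (PEG) silane. A nickel-loaded thiol-nitrilotriacetic acid linker will hold L1 by a His tag at its membrane-proximal end. Binding takes 1 µg/mL in PBS overnight at 4°C, followed by five washes of 15 minutes.

PEG alone must remain essentially cell-free, while laminin should support growth. Not every lab sees masking, so I will also plate on uncoated glass.

With one protein per dot, a spacing of d nanometers gives 1.155 × 10⁶/d² molecules/µm². My provisional target will sit comfortably above the density where either attachment or extension fails. I will cost that loading once it has been confirmed on the guide material.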